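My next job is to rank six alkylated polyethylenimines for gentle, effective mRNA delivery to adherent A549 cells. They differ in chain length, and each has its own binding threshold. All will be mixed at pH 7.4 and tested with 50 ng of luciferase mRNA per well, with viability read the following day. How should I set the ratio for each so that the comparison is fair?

Matching candidates on one threshold can leave them unmatched on another. The amount needed to bind a load needn't be the amount needed to remain finely suspended, and whichever candidates flocculate probably deposit extra material on the cells. A ranking of chemistry then becomes partly a ranking of dose received.

If you test each polymer at its binding minimum, one that aggregates could look powerful but poisonous, and you may reject a carrier that behaves well at a higher ratio.

In this family, scant polymer can mean aggregates, with more toxicity and more expression than generous polymer gives. Encapsulation near 100% and a zeta potential above +40 mV won't warn you. Give each candidate a series at roughly two, four and eight times its threshold, and size every mixture at the moment you would add it. Remake those around a micron at pH 5.4, composition unchanged, with buffer-only and polymer-only controls. Reduced size with restored viability implicates aggregation. Rank the six using only their dispersed, well-tolerated preparations.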